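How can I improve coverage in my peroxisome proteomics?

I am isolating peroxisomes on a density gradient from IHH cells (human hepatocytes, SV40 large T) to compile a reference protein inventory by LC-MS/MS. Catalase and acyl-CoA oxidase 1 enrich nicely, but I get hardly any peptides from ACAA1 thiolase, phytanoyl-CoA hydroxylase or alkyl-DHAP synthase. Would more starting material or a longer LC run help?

Probably neither will. Those three proteins carry the PTS2 targeting signal, and IHH lacks its receptor, PEX7. They remain cytosolic, depressing α-oxidation and plasmalogens while PTS1 import and β-oxidation continue.

This is known from one stock, so verify yours by immunofluorescence against HepG2. Expect catalase dots but diffuse thiolase, and only the larger thiolase precursor on a whole-cell blot.

Build your inventory from HepG2, which also suits α-oxidation assays. For ether lipid follow-up, choose control skin fibroblasts, and benchmark any HepG2 stock against them because its plasmalogens may be very scarce.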